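Does a wavelength ever belong to just one molecule? Chemists follow the decay of S-nitrosoglutathione by its loss of absorbance at 334 nm. With a thiol and ample selenite, however, later products absorb there too, and a finished reaction can appear to have stalled.

Protein spectroscopists choose 295 nm to excite tryptophan selectively. In some proteins near pH 8, other groups, probably ionized tyrosines, emit as well and exaggerate the tryptophan's apparent exposure to water. In each case, selectivity depends on what else is present.

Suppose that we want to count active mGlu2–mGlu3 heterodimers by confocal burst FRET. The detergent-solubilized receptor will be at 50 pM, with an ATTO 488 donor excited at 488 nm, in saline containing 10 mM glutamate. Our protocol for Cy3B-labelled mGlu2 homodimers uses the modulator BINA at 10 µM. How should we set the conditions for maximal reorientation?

Changing the laser reopens the question of which ingredients are invisible, since any that respond will join the signal. BINA is the candidate here, as the late products and tyrosines were above. Its light would obscure bursts and, if uncorrected in the donor channel, push molecules into lower-FRET classes.

With AF488-labelled mGlu2, BINA raises the background at 488 nm, probably by fluorescence. Dropping from 10 to 1 µM keeps bursts distinguishable and gives full reorientation with saturating glutamate. Start there, but test both properties for the heterodimer. Protein-free blanks containing BINA should fall well below the burst threshold, and a green-excited version of the reorientation sensor should give equal active fractions at both doses. If no dose is both dim and saturating, use the redder donor.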